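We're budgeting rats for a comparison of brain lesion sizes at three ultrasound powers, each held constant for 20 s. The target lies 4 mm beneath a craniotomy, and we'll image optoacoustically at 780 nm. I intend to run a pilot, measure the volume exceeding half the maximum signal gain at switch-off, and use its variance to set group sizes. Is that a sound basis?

Depth is the usual concern, but 4 mm is well within optical reach. What troubles me is that your endpoint relies on illumination that the treatment itself can change. That creates a bias which varies with dose, and replication won't remove it. Coagulated brain can lose signal during heating, probably because extra scattering excludes light. Your highest power might then leave a large, dim core uncounted, and you'd be sizing groups on the wrong quantity.

Findings vary between labs, so treat this as a suspicion in rats and use the pilot to settle it. Plot baseline-normalised traces in 0.25–0.5 mm shells around the focus, and see whether the inner ones turn downward before switch-off. If so, define lesions by an interrupted rise and a poor exponential heating fit, starting at R² below 0.95, and calibrate against histology. Calculate group sizes from those volumes, allowing for boundaries that may be a shell too small.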